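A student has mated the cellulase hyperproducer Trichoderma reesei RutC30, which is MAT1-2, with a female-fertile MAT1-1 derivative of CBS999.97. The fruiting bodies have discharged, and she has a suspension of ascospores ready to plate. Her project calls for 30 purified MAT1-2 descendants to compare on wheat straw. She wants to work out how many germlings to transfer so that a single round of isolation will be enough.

Start by following a spore from meiosis to the culture collection.

Meiosis produces the two mating types equally. Let a be the probability that a MAT1-2 spore germinates and survives purification, and b the same probability for MAT1-1. The MAT1-2 fraction among recovered strains is then

p = 0.5a/(0.5a + 0.5b) = a/(a + b).

This equals one half only when a = b. RutC30 is heavily mutagenized and has rearranged chromosomes, so equal survival cannot be assumed. Random picking samples the survivors and cannot restore missing spores. For this pairing, plan on roughly a quarter being MAT1-2. Death caused by rearrangements is a plausible but unproven explanation, and other pairs may differ.

Since a and b are unknown, measure p directly by typing 50–100 unselected isolates. Spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and take every germling on each plate used, so that growth speed adds no further bias.

The association of MAT1-2 with high secretion cannot supply p. By Bayes' rule,

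P(MAT1-2 | high) = p × P(high | MAT1-2)/P(high).

Enrichment multiplies the baseline, and the product can remain below one half.

Next, the MAT1-2 count among n independent isolates is binomial, with mean np and standard deviation √(np(1−p)). Setting the mean equal to the target k gives n = k/p, which falls short nearly half the time. Under the normal approximation, the count exceeds its mean minus 1.645 standard deviations 95% of the time. With a half-unit correction for whole counts, choose the smallest n satisfying

np − 1.645√(np(1−p)) ≥ k − 0.5.

For k = 30 and p = 0.25, she needs 120 isolates on average and 154 for assurance. Sixty would give only about 15.

Because p is estimated, repeat with its lower confidence limit. A limit of 0.20 would require 194. Finally, divide by the establishment rate: at 80%, she should pick 243 germlings. Typing against both fertile testers then shows whether the planning value held.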